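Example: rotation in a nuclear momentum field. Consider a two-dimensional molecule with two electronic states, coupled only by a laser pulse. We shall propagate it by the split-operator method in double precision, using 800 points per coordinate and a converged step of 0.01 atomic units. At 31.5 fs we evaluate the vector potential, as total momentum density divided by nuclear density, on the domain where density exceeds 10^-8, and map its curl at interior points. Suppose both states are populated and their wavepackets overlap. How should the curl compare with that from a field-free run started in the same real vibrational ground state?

Start with what your ratio measures. Writing each component as an amplitude with phase S₁ or S₂, it equals w∇S₁ + (1 − w)∇S₂ in atomic units, where w is the local population fraction of state 1. Its curl is ∇w × ∇(S₁ − S₂). Without the field, only one state is occupied and its phase is spatially uniform, so both momentum and curl vanish.

Could the driven signal vanish too? It would if population and relative phase varied along the same direction everywhere, as when the surfaces differ along just one separable coordinate. That is a special case, and nothing you describe imposes it.

Could division by a small density fake a signal? At your cutoff, amplitudes are about 10⁻⁴, far above accumulated double-precision roundoff, and interior points avoid differentiating across the mask edge. Your field-free run also gives a check on that numerical background.

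You should expect zero curl, within numerical error, in the field-free run and generally nonzero curl in the driven run, concentrated where the packets overlap and the two gradients are not parallel. It can take either sign and persist after the pulse. This is real Berry curvature of the conditional electronic state, and it requires no conical intersection.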